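To take stock of a bacterium's large plasmids, microbiologists count bands on a pulsed-field gel. They can come up short, because a DNA circle, once cut open, may settle exactly where a similarly sized linear plasmid runs.

Imaging researchers can be caught out too. In magnetic resonance spectra of the mouse lower spinal cord, the peak usually called myo-inositol is probably largely glycine. Both instruments report a location, which need not have a sole occupant.

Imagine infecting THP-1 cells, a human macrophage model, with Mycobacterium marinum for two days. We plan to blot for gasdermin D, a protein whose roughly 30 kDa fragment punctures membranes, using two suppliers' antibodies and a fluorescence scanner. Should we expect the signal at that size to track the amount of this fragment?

Once more a location stands in for an identity, inviting us to lump neighbours together. A second protein fragment would act like the extra plasmid or the glycine, making the pore-forming piece seem more plentiful.

That can happen in mycobacteria-infected THP-1 cells. Two bands can appear, each recognised by two different antibodies, and only the upper matches the pore-former. If they are equally bright, the total overstates it twofold. Generate the genuine fragment by treating spare THP-1 cells with LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes). Run this on the same well-resolved gel, and measure only the band that lines up with it.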